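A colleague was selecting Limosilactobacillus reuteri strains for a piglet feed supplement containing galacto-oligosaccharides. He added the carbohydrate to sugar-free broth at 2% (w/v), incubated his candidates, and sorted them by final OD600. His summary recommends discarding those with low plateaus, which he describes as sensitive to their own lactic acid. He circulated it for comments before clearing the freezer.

The strains should stay in the freezer, because the sorting assumes that surplus carbohydrate cannot reduce yield. Bifidobacterial growth on 2′-fucosyllactose can fall by nearly half between its optimum and 2%. The evidence is slim and may not carry over to this pairing, but a single dose cannot settle that.

The essential addition is a series at 0.2, 0.4, 0.6, 0.8, 1, 1.5 and 2% for every proposed reject and a known utilizer. He should keep broth strength and inoculum uniform, include sugar-free and lactose controls, and collect curves from three biological replicates over about 72 hours. Plotting blank-corrected final OD against dose will locate each maximum, which needs an independent repeat. The fraction his screen missed is 1 − (OD at 2% / maximum OD). The revised summary should give both values, their doses and any reversed decisions.

The acid claim is also premature. An ordinary acid ceiling would hold yield steady as carbohydrate increased. If he sees a decline, he should check pH before and after growth, assay residual sugar, titrate lactose and test a second source of galacto-oligosaccharides.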